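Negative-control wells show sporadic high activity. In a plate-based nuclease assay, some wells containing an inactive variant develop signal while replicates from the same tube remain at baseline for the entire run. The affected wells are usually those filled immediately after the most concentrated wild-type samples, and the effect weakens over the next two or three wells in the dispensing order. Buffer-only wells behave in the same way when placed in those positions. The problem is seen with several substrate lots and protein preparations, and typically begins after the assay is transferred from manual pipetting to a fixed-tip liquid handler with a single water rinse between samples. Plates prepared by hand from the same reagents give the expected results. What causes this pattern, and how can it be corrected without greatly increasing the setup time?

This is carryover of wild-type nuclease on the fixed tips. A single water rinse leaves enzyme adsorbed to the tip or in the liquid film, and it washes out into the next few wells. That explains the fading signal, the affected buffer wells and the clean manual plates. Because the enzyme turns over throughout the run, even a trace is enough.

The cheapest correction is to change the order. Dispense substrate and buffer with clean tips, then negative controls and inactive variants, and finally wild type from lowest to highest concentration. If substrate must go in last to start the reaction, dispense it from above the liquid so that the tips never touch enzyme.

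Then improve the wash after concentrated wild-type samples and between plates. Start with two or three flushes, each several times the sample volume, washing the outside beyond the immersion depth as well. If carryover persists, add a 10 to 30 second exposure to about 0.1 to 0.5% sodium hypochlorite or 0.1 M NaOH, provided the manufacturer allows it, followed by thorough water rinsing. Restricting this to the high-risk steps should add only a few minutes. Including 0.01% Tween 20 in the enzyme diluent, if the assay tolerates it, also reduces adsorption.

To verify the fix, have each tip dispense the highest wild-type concentration followed by four to six buffer blanks, comparing the old and new washes over the full assay time. A wild-type dilution series lets you convert the blank rates into percentage carryover. Also dispense a low-concentration wild-type sample straight after the new wash, since residual cleaner can suppress real activity and bleach can destroy the fluorophore.

If only one channel still carries over, inspect or replace that tip. If all do, add the concentrated wild-type samples by hand with disposable tips and leave the rest automated. Repeat any earlier measurements of weak variants that followed wild type, as their activity may have been overestimated.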